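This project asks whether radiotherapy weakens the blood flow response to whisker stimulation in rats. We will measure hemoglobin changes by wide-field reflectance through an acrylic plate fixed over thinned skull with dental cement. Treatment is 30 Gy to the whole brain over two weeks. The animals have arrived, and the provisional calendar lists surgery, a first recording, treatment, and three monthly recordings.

**Calendar amendment.** Surgery will follow treatment. An acrylic and cement window can lose optical quality during irradiation, and the resulting blur would flatten a focal response much as vascular injury would. A first recording would predate that damage, and sham windows would escape it, so neither could correct for it.

**Allocation.** Age-matched rats will be randomized to ten 3 Gy fractions or ten sessions of anesthesia alone. Both arms will receive plates one to two weeks later, provided skin and weight have recovered. This delay is a practical choice that has not been validated.

**Primary comparison.** We will record at weeks 4, 8, and 12 after treatment and fit response amplitude ~ arm × week, with a random intercept for each rat. Concurrent shams replace the pretreatment recording and match both animal and window age.

**Quality control.** Each session will include raw reflectance and vessel edge width at fixed camera and lamp settings.

**Limits.** Evidence for window damage is thin and comes from mice. We would restore a baseline only after showing that irradiated and sham windows stay optically equivalent in living rats throughout follow-up.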